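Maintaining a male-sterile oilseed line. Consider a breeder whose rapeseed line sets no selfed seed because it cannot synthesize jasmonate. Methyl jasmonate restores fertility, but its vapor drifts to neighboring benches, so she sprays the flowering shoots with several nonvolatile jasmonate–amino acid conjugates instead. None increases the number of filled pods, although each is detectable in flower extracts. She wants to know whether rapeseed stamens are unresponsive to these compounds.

Pod counts cannot yet answer her question. In Arabidopsis, even the active hormone jasmonoyl-isoleucine (JA-Ile) is nearly useless as a fertility spray, while methyl jasmonate works well. Poor access to enclosed anthers is the suspected cause, and whole-flower extracts cannot reveal where a compound went.

That evidence is slight and may not extend to rapeseed. She should therefore apply JA-Ile with the candidates' dose, formulation and timing, beside vehicle and separately housed methyl jasmonate controls. If JA-Ile fails, she must find a route by which it works before rejecting any candidate as inactive.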